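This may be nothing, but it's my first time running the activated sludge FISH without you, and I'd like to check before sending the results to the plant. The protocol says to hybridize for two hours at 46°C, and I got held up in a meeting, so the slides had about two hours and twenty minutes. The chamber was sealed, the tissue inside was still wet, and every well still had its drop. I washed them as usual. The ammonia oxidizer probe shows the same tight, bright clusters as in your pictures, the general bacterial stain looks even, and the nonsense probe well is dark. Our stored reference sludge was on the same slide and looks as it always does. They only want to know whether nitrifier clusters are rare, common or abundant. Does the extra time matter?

No, the extra twenty minutes doesn't matter, and you can send the results. Two hours is a convenient standard, and hybridizations of about 90 minutes to three hours are routine for sludge. Specificity depends mainly on the formamide concentration, temperature and wash, none of which changed.

The main risk with a longer incubation is drying, and your wells kept their drops. The dark nonsense probe well, even bacterial stain and normal reference sludge all confirm that the run worked.

Score the clusters as rare, common or abundant as usual, and put the actual time in your notebook. The report to the plant needs no caveat.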